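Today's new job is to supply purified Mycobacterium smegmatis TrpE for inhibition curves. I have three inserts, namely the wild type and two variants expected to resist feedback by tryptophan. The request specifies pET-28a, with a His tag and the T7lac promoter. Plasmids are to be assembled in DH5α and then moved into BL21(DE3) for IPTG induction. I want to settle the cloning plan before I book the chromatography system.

My one question is whether the variants will be made while I am trying to clone them. Feedback-resistant trpE can fail to yield correct E. coli clones when a constitutive promoter such as hsp60 drives it, probably because the uncontrolled enzyme drains chorismate or builds up anthranilate. For a shuttle construct of that kind, I would electroporate the ligation directly into the mycobacterium.

These inserts will sit behind T7lac, however, and DH5α has no T7 RNA polymerase. The genes should stay essentially silent, so I expect the variants to clone as readily as the wild type. The plan can stand.

I will ligate all three, transform DH5α, and select on LB with kanamycin. I will miniprep a few colonies of each and sequence the whole insert. Verified plasmids then go into BL21(DE3), where I will grow fresh transformants to mid-log phase before adding IPTG. A small induction and a gel will tell me whether the protein is soluble, and I can book the chromatography system for the following week.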